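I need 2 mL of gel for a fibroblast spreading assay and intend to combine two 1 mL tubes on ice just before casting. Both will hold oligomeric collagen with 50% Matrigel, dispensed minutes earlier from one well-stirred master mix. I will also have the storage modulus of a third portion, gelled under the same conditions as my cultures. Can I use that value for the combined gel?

Best answer: Yes. Combining gels becomes a problem when they are different materials. Dilute oligomeric collagen and Matrigel can be equally stiff alone, yet their 50:50 blend is softer than the collagen, which is why each new ratio needs measuring.

Your two tubes come from one master mix. Putting them back together changes no concentration and introduces no ingredient, and your reading will come from the finished blend itself. Pool them cold, cast the gel as planned and report the modulus of the third portion.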